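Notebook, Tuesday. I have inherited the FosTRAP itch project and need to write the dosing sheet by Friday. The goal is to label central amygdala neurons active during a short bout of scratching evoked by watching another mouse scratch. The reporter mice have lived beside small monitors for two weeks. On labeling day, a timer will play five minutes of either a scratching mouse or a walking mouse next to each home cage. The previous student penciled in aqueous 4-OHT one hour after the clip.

Do I have any reason to change that hour? This is the central amygdala, so I should think about how the stimulus gets there. If I were injecting something under the skin, the grip and the needle would induce CreER on their own, and early 4-OHT would mark those cells for good. With a lasting stimulus such as formalin, I would wait around five hours for the sham response to die away.

Here, though, a timer starts a video beside the home cage. Nobody picks up, moves or pricks the animal to deliver it, and the monitors are familiar. I have no delivery response to outwait. The bout I want is also short, so postponing the dose would mostly lose the cells I am after.

One hour stays on the sheet. I will habituate everyone to handling for the 4-OHT injection, dose both video groups identically, and film the cages to confirm scratching. Afterward I will count matched sections and compare the groups using one value per mouse.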